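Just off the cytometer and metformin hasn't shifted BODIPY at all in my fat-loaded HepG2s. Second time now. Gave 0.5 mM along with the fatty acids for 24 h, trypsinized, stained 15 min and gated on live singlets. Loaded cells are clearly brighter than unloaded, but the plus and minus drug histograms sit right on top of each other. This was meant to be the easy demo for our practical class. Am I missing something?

My best bet is too little metformin. HepG2 cells express little OCT1, its main uptake transporter, so 0.5 mM for 24 h often does very little. In order of likelihood, I'd address these:

1. The exposure is too low. Try 0.5, 1, 2 and 5 mM, starting the day before loading and continuing throughout. Use 5.5 mM glucose, since high glucose blunts the response, but refresh the medium daily and watch viability because treated cells consume glucose faster.
2. The fat load is swamping a modest effect. Drop to about 100 to 200 µM total fatty acid, with matched BSA controls.
3. The readout is hiding a small shift. A 20% drop is easy to miss on a log axis, so compare median fluorescence in your existing files. Keep cell numbers equal when staining, with about 1 to 2 µM BODIPY 493/503.

One plate crossing the metformin doses with two fat loads should separate these. If nothing moves, blot for phospho-ACC (Ser79). No increase points to exposure or a bad stock, while an increase means the drug is active but isn't offsetting the supplied fat.

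For the class, I'd fall back on oleate with or without triacsin C (about 5 µM) or combined DGAT1 and DGAT2 inhibitors. Blocking triglyceride synthesis gives a much more obvious shift than metformin usually does.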